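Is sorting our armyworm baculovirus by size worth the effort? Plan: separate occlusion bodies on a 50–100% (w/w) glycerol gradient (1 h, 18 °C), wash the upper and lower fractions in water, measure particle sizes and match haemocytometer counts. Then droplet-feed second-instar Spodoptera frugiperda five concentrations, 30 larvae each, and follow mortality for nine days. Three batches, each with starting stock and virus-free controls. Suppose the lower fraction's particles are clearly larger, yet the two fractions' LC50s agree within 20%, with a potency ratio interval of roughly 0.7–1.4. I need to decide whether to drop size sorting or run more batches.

Occlusion bodies hold their virions inside a tough protein crystal that dissolves in the alkaline larval midgut. Could an hour in concentrated glycerol harm them and blur the comparison? That is very unlikely, because glycerol leaves the crystal intact, is routinely used to store these viruses, and is washed from both fractions before feeding. Any substantial loss would also show against the starting stock.

Drop size sorting. The gradient separated the sizes, yet potency per occlusion body was similar across three batches. Your interval makes an advantage beyond about 1.4-fold unlikely for either fraction. More batches would only refine a difference too small to repay the work and discarded virus.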